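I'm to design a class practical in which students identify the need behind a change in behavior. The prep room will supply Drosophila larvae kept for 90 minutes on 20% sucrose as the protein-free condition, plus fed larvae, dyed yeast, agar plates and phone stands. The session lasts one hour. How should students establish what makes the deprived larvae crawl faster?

People will ask whether the larvae survive, but deaths begin only after about five hours on this sugar and we'll be done in half that. The harder matter is that the diet both takes something away and adds something. With two changes, finding evidence of one need doesn't make it the reason for everything the animal does.

Students will see yeast-filled guts and fast tracks and write "protein hunger" for both. Yet these larvae also drink about double, probably having lost water to the syrup, and water alone slows them to about the fed pace. I'd be rewarding an unsupported answer.

The exercise must show that appetite can't identify the cause of speed, and that each measure needs its own rescue. Every bench will move some sucrose larvae to plain water for 15 minutes, leave others on sucrose, and keep a fed group. After identical quick rinses they'll score crawling and yeast intake, then write a separate conclusion for each according to whether water reversed it.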